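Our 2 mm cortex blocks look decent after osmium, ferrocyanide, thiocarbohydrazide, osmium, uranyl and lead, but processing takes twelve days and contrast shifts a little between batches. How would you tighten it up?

I'd keep the chemistry and fix the variability first, then shorten one stage at a time. Twelve days is not unreasonable for 2 mm blocks.

1. Standardise block thickness, fixation time, solution volume and agitation. Use a temperature-controlled incubator, since room temperature drift changes both diffusion and reaction rates.
2. Control the least reproducible reagents. Make thiocarbohydrazide fresh with fixed dissolution time and temperature, then filter it. Prepare lead aspartate fresh and adjust it to pH 5.5 at the same temperature each time.
3. Remove idle time with scheduled or automated exchanges. Put unavoidable pauses in a cold wash at the same stage in every run. Keep your working ferrocyanide time fixed, since cutting it short can leave gradients and long overruns can strip osmium from the rim.
4. Trial roughly 25% shorter dehydration and infiltration on spare blocks alongside controls. Leave the first osmium and the washes around thiocarbohydrazide until last, because cutting these risks pale cores and precipitate.
5. Compare centre and edge by micro-CT, then confirm membrane contrast and cutting quality in the SEM. Include an old reference block to separate detector drift from staining differences.

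Expect to save perhaps a day or two. If you need much more, reduce one dimension to 1 mm, which cuts diffusion times roughly fourfold and makes a Hua-style schedule of about a week realistic.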